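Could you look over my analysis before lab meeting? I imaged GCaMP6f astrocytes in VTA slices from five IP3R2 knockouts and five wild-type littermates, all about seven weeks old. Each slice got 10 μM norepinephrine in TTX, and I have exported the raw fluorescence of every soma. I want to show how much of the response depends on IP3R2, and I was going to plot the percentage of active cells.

First confirm that your wild-type somata respond. Nearly all can at this dose, but labs get conflicting results for unexplained reasons. If none do, run hippocampal slices as a positive control before interpreting knockouts.

Then plot response size, because percentages score weak and strong cells alike. Compute (F − F0)/F0 against a fixed pre-drug baseline, and compare maximum and area during the minute after onset. Show traces too. Most knockout somata may still respond, replacing large oscillations with a plateau roughly a third as high. That expectation rests on thin evidence, so check it in your recordings.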